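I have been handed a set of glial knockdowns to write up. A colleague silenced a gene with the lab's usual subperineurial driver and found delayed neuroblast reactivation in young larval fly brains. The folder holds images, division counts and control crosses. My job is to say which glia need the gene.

These counts arise from silencing the gene wherever GAL4 is active, whatever the stock's nickname. A day after hatching, moody-GAL4, for instance, also reaches something approaching half of the brain's neuropil glia. Another RNAi line would simply hit the same cells.

So I need a nuclear reporter cross with Repo staining, at matching age, diet and temperature. I will identify every glial nucleus by position and shape before viewing the reporter, then calculate each subtype's labeled fraction per hemisphere. Every substantially labeled subtype stays in my conclusion until a more selective knockdown separates them.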